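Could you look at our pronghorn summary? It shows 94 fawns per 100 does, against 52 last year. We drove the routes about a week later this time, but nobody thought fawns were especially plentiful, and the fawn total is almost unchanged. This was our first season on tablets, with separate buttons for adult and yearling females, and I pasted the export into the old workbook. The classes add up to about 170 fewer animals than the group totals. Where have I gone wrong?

Your old workbook is probably leaving out the yearling females. They now have their own column, so if the doe total reads only adults, the denominator shrinks while fawns stay the same.

Sum the yearling female column in the raw export. If it comes to about 170, that's your answer. Add those to the adult does and recalculate, and the ratio should land much closer to last year's 52.

If it doesn't match, check whether the extra column shifted the other classes when you pasted, by tracing one group from tablet to summary. For next season, reference columns by name and add a check that classes plus unclassified animals equal each group total.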